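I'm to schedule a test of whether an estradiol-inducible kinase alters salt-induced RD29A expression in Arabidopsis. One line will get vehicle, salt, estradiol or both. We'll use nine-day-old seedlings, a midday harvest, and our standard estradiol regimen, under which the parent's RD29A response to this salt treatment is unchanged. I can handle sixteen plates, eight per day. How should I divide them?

The kinase never appears without its inducer, so before allocating plates I should ask whether I have the right groups. An inducer can impersonate a transgene if it moves the readout unaided. Estradiol can do that to unfolded protein response markers in MEcPP-stressed plants, lowering them with no inducible transgene to act on. For that job I'd put the stressed, estradiol-treated parent ahead of unstressed baselines.

But our parent's response is unchanged with this regimen, stress and marker, so that route is closed. The single line will do. I'll run two plates per treatment each day, randomise their positions, count each plate as one replicate, and include day as a block.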